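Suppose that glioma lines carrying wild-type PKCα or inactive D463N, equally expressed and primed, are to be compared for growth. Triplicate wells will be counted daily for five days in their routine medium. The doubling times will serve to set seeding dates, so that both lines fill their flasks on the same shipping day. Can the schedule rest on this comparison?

A lone mutant is being compared with its parent, and one substitution can disturb several properties. In a bacterial kinase, for instance, swapping tyrosine for phenylalanine prevents phosphorylation but probably also separates subunits. Likewise, D463N binds ATP over 1,000-fold more weakly than wild type and can lose behaviour that inactive D463H retains. Laboratories disagree on this, so anyone attributing slow growth to lost catalysis should check both alleles and their ATP affinities.

That error, however, requires an attribution, and a shipping schedule makes none. The D463N line takes just as long to fill a flask whichever defect sets its pace. Fit the exponential part of each curve, calculate the doubling times, and seed accordingly.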